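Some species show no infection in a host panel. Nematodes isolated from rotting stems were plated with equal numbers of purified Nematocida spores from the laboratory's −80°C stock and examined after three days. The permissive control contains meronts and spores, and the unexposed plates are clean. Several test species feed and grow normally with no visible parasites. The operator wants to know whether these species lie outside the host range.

A negative result reflects the condition of the spores as well as the susceptibility of the worm. Spores stored at −80°C can lose their ability to infect a marginal host while still infecting a permissive one, so a good control does not clear the stock.

To resolve this, repeat every negative with spores that have never been frozen. Grow the parasite in live worms, have test larvae ready, and purify, filter, count, and plate in one day. Use matched doses, at least two strains per species, an additional higher dose, and both controls. Score after about 72 hours at 23°C, then revisit negatives at 120 hours. Simply adding more thawed spores is not known to work.

If infection now appears, record the species as weakly susceptible. If all n animals remain clear, record no infection detected, with a 95% upper bound of roughly 3/n for that inoculum.

This cause is poorly documented. To confirm it, store part of the new preparation and retest the weak host with the same strain and dose.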